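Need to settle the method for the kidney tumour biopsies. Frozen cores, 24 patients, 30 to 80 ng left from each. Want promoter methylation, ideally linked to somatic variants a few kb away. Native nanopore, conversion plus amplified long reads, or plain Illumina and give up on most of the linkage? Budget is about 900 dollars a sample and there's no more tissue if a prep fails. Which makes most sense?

I'd use enzymatic conversion plus amplified long reads, with capture of your promoters and their flanks to stay near budget. Native nanopore from 30 to 80 ng is unlikely to give enough depth for somatic linkage.

Long-fragment EM-seq is a custom protocol, so first prove it on 20 ng of expendable frozen kidney DNA. Then work in small batches:

- Check integrity and, unless the variants are known, reserve 10 ng for an unconverted Illumina panel covering the same regions, with a matched normal. Conversion obscures C-to-T changes on one strand.
- Shear 10 to 25 ng to 8 to 10 kb, keeping the rest for a second attempt. Add lambda and pUC19 controls.
- During conversion, denature 6.6 µl of oxidised DNA with 13.4 µl formamide (67%) at 80 °C for 10 minutes, chill, and add the deamination reagents directly. This yields more library than the standard 20% at 85 °C, probably because more long strands survive.
- Amplify with a uracil-tolerant polymerase, starting at 12 to 16 cycles with 8 to 10 minute extensions.
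- Bank half of each amplified library, capture the rest with a long-fragment protocol, and sequence pooled on PacBio or nanopore.

Expect reads of about 3 to 5 kb, with linkage falling sharply beyond that. Commit if the pilot gives over 99% conversion and roughly 50 unique molecules spanning typical promoter-to-variant distances, or more for low-purity tumours. Get the probe quote early, since it could dominate costs.

If the pilot fails, or a core's DNA is mostly below 3 kb, use Illumina EM-seq.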